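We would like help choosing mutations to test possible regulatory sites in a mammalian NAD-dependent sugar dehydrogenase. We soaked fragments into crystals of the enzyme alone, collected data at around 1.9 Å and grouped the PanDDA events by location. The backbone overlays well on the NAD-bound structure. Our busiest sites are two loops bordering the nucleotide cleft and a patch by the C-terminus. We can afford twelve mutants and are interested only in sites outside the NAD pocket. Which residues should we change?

Rebuild your site map using crystals grown with saturating NAD before you order mutants. With the cleft empty, its loops may adopt different positions across crystals. PanDDA flags such variation, so your busiest sites may simply be the most mobile ones. A close backbone overlay does not exclude this.

You can check today by looking for the same events with unrelated fragments or solvent alone. Also see whether unmodeled terminal residues explain the C-terminal patch, and build them if so.

For the new crystals, begin with 5 mM NAD in the protein stock and omit substrates and inhibitors. Adjust until free NAD in the drop, L, gives L/(L + Kd) greater than 0.95. Make sure mock-soaked crystals retain NAD and ordered loops, adding NAD to the soak if necessary. The benefit has not been widely tested, so confirm a quiet background with about 40 solvent-only crystals and several fragment soaks before rescreening.

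Then choose residues that contact convincing fragments, examining adjacent density for real conformational changes. Activity measurements must establish whether those sites regulate anything.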